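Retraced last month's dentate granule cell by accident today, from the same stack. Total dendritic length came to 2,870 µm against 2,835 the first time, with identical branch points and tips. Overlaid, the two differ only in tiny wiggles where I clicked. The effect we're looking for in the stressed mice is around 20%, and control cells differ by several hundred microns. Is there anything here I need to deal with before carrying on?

There's nothing to fix. The tracings differ by 35 µm, or about 1.2%, with identical branching, which is very good repeatability. Small differences in where you click are expected, and this one is tiny beside both the spread among controls and a 20% effect of roughly 570 µm.

Keep the first tracing in the dataset and move the second out of the analysis folder so the cell isn't counted twice. Then carry on tracing as you have been.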